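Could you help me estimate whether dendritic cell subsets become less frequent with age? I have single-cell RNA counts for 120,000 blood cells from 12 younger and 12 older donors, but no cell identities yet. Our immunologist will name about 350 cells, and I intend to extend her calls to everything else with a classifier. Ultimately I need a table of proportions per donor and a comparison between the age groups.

Those proportions depend on the classifier recognizing scarce subsets, so start with which cells she names. Clear out doublets, then train on about 20 marker-chosen cells that she has confirmed. Send her the ten with the largest prediction entropy (−Σ p log₂ p across class probabilities), retrain, and repeat until 350. Let her reject apparent artifacts one by one. Resist sending moderately doubtful cells from around the 75th percentile: after cleanup, they typically teach the model less than a random draw would. Check that every subset received labels, then compute proportions and compare groups with donors as replicates.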